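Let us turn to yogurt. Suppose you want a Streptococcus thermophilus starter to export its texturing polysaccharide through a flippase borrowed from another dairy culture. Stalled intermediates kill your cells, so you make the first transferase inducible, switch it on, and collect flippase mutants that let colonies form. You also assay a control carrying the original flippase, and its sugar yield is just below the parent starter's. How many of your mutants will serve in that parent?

The usual answer is nearly all, since the parent makes only a little more polymer. The flaw is that you measured this difference using a good flippase. It does not measure the added strain on a feeble one. A mutant can form colonies while exporting a fraction of the normal amount, perhaps with nothing to spare. Be prepared to lose more than half, although the evidence is too narrow to give a dependable rate.

So how do you find out? Low yield per cell mass, small colonies and odd shapes are warnings, but the answer comes from restoring native control of the first transferase. Give that strain an inducible backup of its own flippase. Leave the backup on during construction, or you will select suppressors. Swap every mutant into the normal flippase locus, behind the resident promoter and ribosome-binding site.

Now plate serial dilutions, including original and unmutated borrowed flippases as controls. Divide colony counts without inducer by counts with it. You want a ratio near one and healthy colonies. Because promoters leak, finish by deleting the backup and confirming polymer production.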